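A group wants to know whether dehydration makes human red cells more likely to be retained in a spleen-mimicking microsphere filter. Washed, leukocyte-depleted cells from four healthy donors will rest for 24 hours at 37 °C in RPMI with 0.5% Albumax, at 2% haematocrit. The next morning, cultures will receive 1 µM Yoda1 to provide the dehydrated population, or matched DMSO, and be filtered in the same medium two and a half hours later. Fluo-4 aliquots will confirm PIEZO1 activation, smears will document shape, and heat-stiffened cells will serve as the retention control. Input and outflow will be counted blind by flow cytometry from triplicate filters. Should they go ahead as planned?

The cytometer will tell you what fraction of Yoda1-treated cells fails to emerge from the filter, and you want to read that as the effect of dehydration. For that to hold, Yoda1 must open PIEZO1, calcium must enter and activate the Gardos channel, potassium and chloride must leave with water, and the cells must still be shrunken two and a half hours later.

The filtration end is well covered. Heat-stiffened cells show that the beads can retain something, matched DMSO accounts for the solvent and overnight rest, and leukocyte depletion makes clogging by white cells unlikely. RPMI also contains calcium, so there is some available to enter.

But your evidence about the treatment stops at that entry. Fluo-4 can brighten without a lasting loss of water. PIEZO1 admits sodium as well as calcium, so during prolonged activation in a sodium-rich medium, sodium gain can offset potassium loss. Albumax may also bind some of the Yoda1, leaving enough for a calcium signal but too little for substantial shrinkage. The cells may well dehydrate, but nothing planned shows that they do at this dose and time. Smears cannot settle it, because calcium loading can produce spiky cells without much change in volume.

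That leaves either result ambiguous. Unchanged retention could mean that you never made dehydrated cells, while increased retention could reflect calcium-driven changes in shape or stiffness at normal water content.

Before committing the filters, run the exact rest and treatment on a small sample from each donor. At two and a half hours, compare mean cell haemoglobin concentration with the DMSO control, using haemoglobin and a spun haematocrit on cells concentrated in their own medium. If it has clearly risen, go ahead, describing the result as retention after PIEZO1-induced dehydration, with other calcium effects still possible. If it has not, adjust the exposure time or dose until the same measurement shows water loss, and filter under those conditions.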